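A plant biologist would naturally assume that a glowing root cell makes its own reporter. Yet some mCherry addressed to the endoplasmic reticulum remains free and passes into adjoining cells, drawing a halo around the true zone of expression.

A biochemist may likewise take a labeled subunit for a probe's target. But a probe held by an exchangeable disulfide can hop between subunits, and blocking the exchange afterwards cannot send it back. In each case, a mobile tag makes recipients look like sources.

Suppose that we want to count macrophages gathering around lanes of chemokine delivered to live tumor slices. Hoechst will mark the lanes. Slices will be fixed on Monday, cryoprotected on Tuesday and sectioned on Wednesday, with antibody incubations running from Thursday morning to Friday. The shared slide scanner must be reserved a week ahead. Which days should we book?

This schedule also leaves a tag time to relocate before its boundary is recorded. Hoechst is the tag, and nuclei outside the lanes are the recipients. A Friday scan alone could show broadened lanes or none, diluting any real gathering of macrophages.

The critical step is wetting. Hoechst can hold its position through fixation and cutting, then spread to all nuclei in buffer, probably as residual dye reaches permeable cells. The biochemist can block transfer chemically, but here we must take the picture before it starts.

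1. Book Wednesday, after sectioning, as well as Friday.
2. On Wednesday, air-dry the sections in the dark and scan dye and outline without liquid or coverslip.
3. Check that the bands match the lane spacing before staining.
4. On Friday, scan again and align by edges and holes, never by macrophage clusters.
5. Count in equal strips centered on the lanes in the dry image.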